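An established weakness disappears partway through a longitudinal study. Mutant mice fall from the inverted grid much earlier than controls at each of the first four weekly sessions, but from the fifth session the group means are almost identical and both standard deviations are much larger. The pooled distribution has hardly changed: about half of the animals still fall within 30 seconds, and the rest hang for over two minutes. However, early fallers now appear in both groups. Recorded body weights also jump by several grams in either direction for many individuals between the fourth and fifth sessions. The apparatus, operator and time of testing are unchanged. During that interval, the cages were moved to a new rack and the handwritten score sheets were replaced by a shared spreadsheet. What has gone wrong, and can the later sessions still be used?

The animal identities have almost certainly become mismatched with the data. The unchanged pooled distribution suggests that the weakness persists, while the weight jumps show that a given ID no longer refers to the same mouse. The later sessions are usable if you can recover the identities independently of hang performance.

Save an untouched copy of the spreadsheet, then check these possibilities:

- Most likely, a column was sorted alone, or results were entered in the new rack order against the old ID list. Compare the version history and rack map with the last handwritten sheet.
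- Cage cards may have been swapped during the move, which would misassign whole cages. Check ear marks or chips against the cards, and regenotype any doubtful animals.

The quickest check is to walk the rack in testing order, reading each permanent ID and weighing each mouse, then compare with sessions four and five. Weights can corroborate a mapping, but are rarely distinctive enough to establish one.

If you find a traceable error, correct it, document it and confirm that individual weight curves become smooth again. Never assign genotype from hang time, because that builds in your conclusion. Where identities remain uncertain, exclude those records, keep sessions one to four, and resume with verified animals. From now on, enter each ID at testing and flag weekly weight changes above 10%.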